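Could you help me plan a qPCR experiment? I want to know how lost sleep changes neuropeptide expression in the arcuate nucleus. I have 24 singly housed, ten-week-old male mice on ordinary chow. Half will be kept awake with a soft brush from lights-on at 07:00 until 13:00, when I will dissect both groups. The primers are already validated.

Your two groups could differ in energy balance as well as sleep, since this procedure can cost freely fed mice roughly 5% of their weight. Findings vary between labs, and eating may hold steady or double, so run a pilot.

1. Record intake, and weigh each mouse at 13:00 on two baseline days and after brushing.
2. If weight falls, go beyond pair-feeding. Include undisturbed mice fasted from 07:00 to 13:00, or supplement the brushed mice.
3. If intake rises, equalize it or withhold chow from everyone. Keep weighing, because bigger meals can still leave a deficit.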